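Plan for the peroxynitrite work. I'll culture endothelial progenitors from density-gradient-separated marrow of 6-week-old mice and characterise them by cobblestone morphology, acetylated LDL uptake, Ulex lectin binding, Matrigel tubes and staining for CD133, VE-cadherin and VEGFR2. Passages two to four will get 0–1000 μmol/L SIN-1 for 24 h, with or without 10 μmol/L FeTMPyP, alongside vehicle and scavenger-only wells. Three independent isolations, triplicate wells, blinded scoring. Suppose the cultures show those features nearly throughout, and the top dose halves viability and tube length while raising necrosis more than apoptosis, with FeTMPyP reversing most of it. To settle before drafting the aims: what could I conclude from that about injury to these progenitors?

The material starts as marrow mononuclear cells, so monocytes enter the culture and could contribute to the final signal. They take up acetylated LDL and can bind lectins, making those two tests weak evidence alone. However, they tend to be left behind on passaging because they adhere tightly and expand poorly without suitable growth factors. Cobblestone growth with VE-cadherin, VEGFR2, CD133 and tube formation nearly throughout passages two to four argues against a large surviving population. Even a 10% contaminant dying completely would remove only roughly a tenth of the cells, far short of half. CD45 staining could document purity, but contamination is unlikely to change the reading.

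SIN-1 next decomposes into nitric oxide and superoxide, which mostly combine into peroxynitrite, although some can escape or yield hydrogen peroxide. Much of the peroxynitrite reacts with carbon dioxide and medium components before reaching cells, so the nominal dose is not the cellular exposure. FeTMPyP can also remove superoxide, but substantial rescue by a peroxynitrite decomposition catalyst, against a peroxynitrite generator, makes that oxidant the likeliest main cause.

At readout, dead cells may detach and be lost, and early apoptotic cells may have become permeable by 24 h. Floating cells should therefore be included, and necrosis describes their state at that time. Dead cells also cannot build tubes, so halved tube length alongside halved viability needs no separate angiogenic defect.

The supportable conclusion is that high-dose SIN-1 injures these cultured marrow-derived endothelial progenitors, largely through peroxynitrite, causing predominantly necrotic death at 24 h and reduced tube formation, both mostly preventable by FeTMPyP. That is a sound basis for the aims. Whether survivors are functionally impaired can be tested by replating equal numbers of viable cells at sublethal doses, while relevance to exposures in vivo remains a separate question.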